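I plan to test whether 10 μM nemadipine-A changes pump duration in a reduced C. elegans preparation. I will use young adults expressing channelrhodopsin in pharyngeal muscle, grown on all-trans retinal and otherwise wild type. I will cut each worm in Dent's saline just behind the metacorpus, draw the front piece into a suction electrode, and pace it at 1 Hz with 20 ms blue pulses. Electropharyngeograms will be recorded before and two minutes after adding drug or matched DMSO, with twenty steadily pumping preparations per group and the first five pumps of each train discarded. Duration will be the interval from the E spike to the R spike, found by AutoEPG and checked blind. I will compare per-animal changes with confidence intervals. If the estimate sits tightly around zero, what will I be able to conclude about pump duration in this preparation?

Cutting behind the metacorpus removes the terminal bulb, so I lose its small, late repolarisation signal. The large R spike comes from the corpus, which I keep, so E to R should still measure the corpus action potential. Injury might change the baseline, but each steadily pumping piece is its own reference, and the DMSO group accounts for rundown.

Could the light fix the duration and manufacture a null? The pulse lasts 20 ms and channelrhodopsin closes over another 10 to 20 ms, whereas a pump should last roughly 100 to 200 ms. Most of the plateau therefore depends on the muscle's own currents, including the EGL-19 calcium current that nemadipine should reduce. There is plenty of room for shortening. Pacing at 1 Hz leaves about 800 ms for recovery and prevents changes in rate from altering duration, while discarding five pumps should remove most of the initial adjustment. Destruction of the drug by light seems unlikely too, since dihydropyridines absorb mainly in the ultraviolet and my blue light is on only 2 percent of the time during a train.

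Access is less certain. The piece is about 100 µm long with an open cut end, and a small molecule diffuses that far in water in about ten seconds. Two minutes is comfortable on that basis. But nemadipine is greasy, and partitioning into membranes could slow its advance tenfold or more, particularly with much of the piece inside the electrode. I expect it to reach the muscle, though I can't assume it has equilibrated. That limits any claim about the channel, while leaving the measured effect of this exposure valid.

If individual changes scatter by about 15 ms, twenty preparations per group give a 95 percent interval of roughly 10 ms either side of the drug minus DMSO difference. A shortening by a quarter would be obvious, and blind checking should catch misplaced spikes.

I'll go ahead as planned. A tight interval around zero will let me conclude, with good confidence, that two minutes in 10 μM nemadipine-A changes paced corpus pump duration in this preparation by no more than the interval's limits. I'll keep the claim to that exposure, since it wouldn't show that EGL-19 is dispensable.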